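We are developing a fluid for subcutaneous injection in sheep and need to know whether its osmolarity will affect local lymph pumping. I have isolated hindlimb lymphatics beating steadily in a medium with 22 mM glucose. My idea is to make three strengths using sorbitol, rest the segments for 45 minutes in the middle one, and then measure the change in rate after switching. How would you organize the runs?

Sorbitol can depress lymphatic rhythm by itself, so your rates might reflect its dose as well as osmolarity. That is known only for rat diaphragm, where mannitol with 16.5 mM glucose preserves frequency for roughly 20 minutes.

Start by testing your glucose against about 5 mM, because 22 mM may already inhibit beating. At a non-suppressive level, measure how long sheep segments in mannitol match glucose-only segments at the same osmolarity. Fit baseline and one mannitol test solution inside that time. Do the 45-minute rest in glucose-only medium, or it could exhaust your allowance.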